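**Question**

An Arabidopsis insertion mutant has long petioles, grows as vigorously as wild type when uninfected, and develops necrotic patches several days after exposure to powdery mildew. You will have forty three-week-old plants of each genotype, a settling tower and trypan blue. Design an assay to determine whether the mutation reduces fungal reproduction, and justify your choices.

**Model answer**

General sickliness might make any mutant a poor host, but this one's normal vigour argues against that. The real difficulty is that its response takes time to emerge. Schedules designed around normal individuals make delayed ones seem incapable. Thus a signal that triggers embryo implantation appears useless in mice whose uterus is slow to become receptive, although it works when given a day later.

A standard day-five count of sparse colonies would likewise test this leaf too soon. Necrosis probably limits the fungus, which requires living tissue, so a count that precedes it could falsely indicate full susceptibility. Density also matters in this system, because light inoculation can postpone and weaken the necrosis.

I would therefore inoculate half the plants, both genotypes together, at about 100 conidia/mm². On day seven, having confirmed that lesions appeared well beforehand, I would stain one leaf from each of at least ten plants per genotype. I would count five random fields per leaf, necrotic or not, and report conidiophores per mm². The other half would receive 1 conidium/mm², with per-colony counts on day five to test for early resistance.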